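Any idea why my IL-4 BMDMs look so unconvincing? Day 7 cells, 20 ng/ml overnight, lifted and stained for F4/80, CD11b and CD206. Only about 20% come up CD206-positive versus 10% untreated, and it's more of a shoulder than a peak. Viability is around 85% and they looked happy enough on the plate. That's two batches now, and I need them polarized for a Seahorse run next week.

My best bet is that the stain is underselling them. Much of CD206 is intracellular, and overnight is early for it, so surface staining often gives a shoulder. In order, I'd consider:

- Staining and timing. Stain F4/80 and CD11b, then fix, permeabilize and stain CD206, using Fc block and an FMO. Extend IL-4 to 48 hours and compare median fluorescence, since the whole population tends to shift.
- Weak IL-4. Both batches may have shared a tired stock. Confirm it's mouse IL-4, as human won't work, and use a fresh aliquot stored with carrier protein.
- Harsh lifting. Trypsin can strip surface receptors, so use cold PBS with 2 to 5 mM EDTA on non-treated plastic.

This week, compare untreated, old IL-4 and fresh IL-4 at 24 and 48 hours, staining each with and without permeabilization. Add Arg1 and Retnla qPCR at 24 hours. Strong induction means they're polarized and you can go ahead regardless of surface CD206. If only fresh IL-4 works, replace the stock. If neither does, check phospho-STAT6 after 15 to 30 minutes of IL-4 and start fresh marrow with new M-CSF.

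For Seahorse, seed about 50,000 cells per well of the 96-well plate and polarize them there to avoid lifting again. Normalize to cell count, because IL-4 can drive proliferation.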